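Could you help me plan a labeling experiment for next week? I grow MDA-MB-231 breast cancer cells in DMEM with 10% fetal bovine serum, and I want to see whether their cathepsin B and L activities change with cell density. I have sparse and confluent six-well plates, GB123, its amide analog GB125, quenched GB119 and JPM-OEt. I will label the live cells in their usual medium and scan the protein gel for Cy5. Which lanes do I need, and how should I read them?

Most people would first run GB123 beside GB125, expect the control to be empty, and count everything fluorescent as reacted enzyme. That fails in serum. Both compounds strongly label albumin, no warhead is required, and the signal stays through SDS-PAGE. Plan on seeing a bright band near 66 kDa in both lanes. It is no reason by itself to suspect a mislabeled tube.

1. At each density, assign two wells to each probe and one to vehicle alone.
2. Pretreat one well of each pair with 50 µM JPM-OEt and the other with 0.1% DMSO for one hour. Then add 1 µM probe for four hours.
3. Wash all wells alike, lyse, load equal protein and scan the full height of the gel.
4. Check the pattern. Vehicle should be essentially blank. GB123 should give albumin plus cathepsins B and L at roughly 24–35 kDa, and JPM-OEt should remove most of the lower signal while sparing albumin. GB125 should give albumin without cathepsins. GB119 should give mainly cathepsin L, with only faint albumin.
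5. Accept a band only when JPM-OEt suppresses it and GB125 does not label it. These controls test protease activity and warhead dependence, respectively. Investigate any cathepsin-sized GB125 band before scoring.
6. Compare densities using each accepted band, with local background subtracted. Measure albumin separately, because no standard ratio exists. Lane totals would inflate activity and could turn unequal serum carryover into an apparent density effect.

GB119 is useful if the background interferes, but it may miss cathepsin B, which you need.

These expectations rest on limited, qualitative evidence from one probe family, so let your own GB125 lane confirm them. A sensible, though unvalidated, check on the upper band is to incubate probe in complete medium without cells and run that alongside.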